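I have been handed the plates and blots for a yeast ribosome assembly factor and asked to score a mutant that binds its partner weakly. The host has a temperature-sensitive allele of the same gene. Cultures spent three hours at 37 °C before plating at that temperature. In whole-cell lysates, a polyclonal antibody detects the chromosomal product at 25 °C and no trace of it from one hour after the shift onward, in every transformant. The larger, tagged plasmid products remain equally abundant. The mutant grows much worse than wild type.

Before scoring, I should ask what else could be holding the partner. A heat-inactivated protein that stays in the cell can outcompete a weak binder and make it look worse than it is, even with equal expression. If the protein assembles with itself, leftover subunits can also flatter a mutant. Labs have had differing results with this, so it needs checking for the protein at hand.

Both effects require the host's protein to be present, and the blot answers that. Its band is distinguishable from the plasmid products, and it vanished well before plating and stayed absent. These are whole-cell lysates, so it was not simply lost in a discarded pellet. A depletion strain would remove something that has already gone, and I see no reason to build one.

I will score the plates in the ordinary way, comparing the mutant with wild type and empty vector at matching dilutions across independent transformants. My report will say that the mutant supports growth poorly at 37 °C despite normal abundance, with the blot shown beside the plates.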